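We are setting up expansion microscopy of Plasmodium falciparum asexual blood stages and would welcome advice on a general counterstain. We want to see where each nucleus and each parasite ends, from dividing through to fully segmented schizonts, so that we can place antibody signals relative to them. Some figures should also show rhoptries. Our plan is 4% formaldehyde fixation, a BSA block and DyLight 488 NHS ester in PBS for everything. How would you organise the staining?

Make up the dye in 3% BSA/PBS for every image in which you need a boundary. That gives outlines of the red cell membrane, the parasite plasma membrane and the nuclear membrane. Your PBS recipe highlights protein-dense structures instead, and it does so even when the gel has been blocked in BSA.

Use the dye at 10 µg/mL, in the same solution as your secondary antibodies and DAPI, and leave the expanded, blocked gel in it for 2.5 hours at room temperature under foil. Adding protein to an amine-reactive dye goes against habit, but leaving it out costs you the clearer edges. My own guess is that albumin changes how much reactive dye reaches different parts of the specimen. I would describe the result as membrane outlines and make no claim that the dye is marking lipids.

Label each image with its diluent, and compare only samples stained alike. Since you want both kinds of picture, divide each gel, using the BSA piece to place your antibody signals and a plain PBS piece for the rhoptry figures.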